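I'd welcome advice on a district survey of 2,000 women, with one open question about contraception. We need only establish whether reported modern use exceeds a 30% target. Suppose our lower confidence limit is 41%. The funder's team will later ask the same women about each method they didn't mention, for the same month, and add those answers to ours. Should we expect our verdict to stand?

You are relying on people to volunteer things, and they can omit much that direct questions recover, perhaps because it doesn't seem current. Naming contraceptives can add substantial modern use, sometimes doubling implant and injectable reports. Results are mixed, so look at the funder's figures to see whether that happens in your district.

To overturn your verdict, though, the extra questions would have to move you across the target. They can only add users, and you would already be comfortably above it. Expect the same verdict, possibly with a higher percentage. Run your open question as planned, and report the target as met if the interval clears 30%.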